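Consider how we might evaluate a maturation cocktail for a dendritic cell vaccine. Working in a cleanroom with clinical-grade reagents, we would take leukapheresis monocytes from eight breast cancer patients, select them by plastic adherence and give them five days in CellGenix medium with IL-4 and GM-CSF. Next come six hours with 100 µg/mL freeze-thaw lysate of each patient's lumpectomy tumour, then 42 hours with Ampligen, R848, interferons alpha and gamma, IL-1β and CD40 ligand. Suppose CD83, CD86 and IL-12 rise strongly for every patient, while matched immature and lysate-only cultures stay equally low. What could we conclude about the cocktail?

Immature dendritic cells respond to microbial and inflammatory signals by raising CD83 and CD86 and secreting IL-12. Endotoxin can trigger this too, so we might wonder whether contamination from the tumour or the week in culture was responsible. However, our lysate-only cultures share the tissue, medium and handling, and contamination sufficient to drive this response would have activated them as well. They stayed as low as the immature cells. Only the cocktail reagents differ, and these are clinical grade, with tight sterility and endotoxin limits. We can therefore conclude that the cocktail matures lysate-exposed dendritic cells and induces IL-12 production, consistently across all eight patients.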